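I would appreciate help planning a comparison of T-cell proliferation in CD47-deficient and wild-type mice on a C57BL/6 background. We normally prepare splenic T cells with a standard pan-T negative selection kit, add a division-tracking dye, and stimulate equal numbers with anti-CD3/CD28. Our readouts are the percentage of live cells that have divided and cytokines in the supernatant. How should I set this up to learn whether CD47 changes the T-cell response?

Plating equal totals and reading all live cells assumes that the kit yields the same mixture from both genotypes, and it may not. Many cocktails remove NK cells through CD49b, CD11b and B220, which immature NK cells can lack. CD47-deficient spleens contain more of these cells, leaving knockout wells short of T cells. The NK cells also divide in these cultures, more so in knockouts, so bulk signals could shift either way.

Your main safeguard is to stain CD3, CD4, CD8 and NK1.1 in both genotypes, before culture and afterward.

1. Sample every preparation before adding dye, and keep some whole spleen for setting the NK gate.
2. Block Fc receptors and stain for viability and those four markers, adding CD122 or NKp46 if possible. DX5 will miss the escaping cells.
3. Record CD3+, CD4+ and CD8+ frequencies among all live singlets.
4. Gate CD3−CD4−CD8− cells and their NK1.1+ subset, and compare both between genotypes as percentages of live singlets. Investigate any sizable NK1.1-negative remainder, which could contain CD122+ precursors or other lineages.
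5. Divide your target T-cell number by the CD3+ fraction to get the live cells to plate. The contaminants will still be present.
6. If carryover differs, consider adding anti-NK1.1 to the depletion or sorting CD4+ and CD8+ cells. Treat both groups alike and recheck purity. Anti-NK1.1 also removes NKT cells and leaves NK1.1-negative precursors.
7. Restain at harvest and measure division in NK1.1-negative CD4+ and CD8+ cells, because activation lowers surface CD3.
8. Compare this with the ungated divided fraction, which equals (1 − f) × T + f × C. Here f is the contaminant fraction at harvest, and T and C are the divided fractions of T cells and contaminants.

Gating cannot correct supernatants or effects on neighboring cells, so confirm differences after further purification. The evidence for carryover is limited, the resulting error is unquantified, and these remedies are untested, so measure what your own kit leaves behind.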